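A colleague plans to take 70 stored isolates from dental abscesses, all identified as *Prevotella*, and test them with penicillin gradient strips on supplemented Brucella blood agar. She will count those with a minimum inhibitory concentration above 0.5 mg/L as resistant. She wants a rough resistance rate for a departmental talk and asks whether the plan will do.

The plan is suitable. Strips become a problem in mixed collections of rare, fastidious anaerobes and *Capnocytophaga*, where they miss about half of the penicillin resistance found by agar dilution. In such collections, the strip-susceptible isolates need retesting before anyone calls resistance uncommon.

However, that gap depends on the genus, and every isolate here is *Prevotella*, for which the two methods give nearly the same rate. Retesting would add little to a rough estimate. She should run the strips, divide the resistant count by the number tested, and present that figure as the rate by gradient strip.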